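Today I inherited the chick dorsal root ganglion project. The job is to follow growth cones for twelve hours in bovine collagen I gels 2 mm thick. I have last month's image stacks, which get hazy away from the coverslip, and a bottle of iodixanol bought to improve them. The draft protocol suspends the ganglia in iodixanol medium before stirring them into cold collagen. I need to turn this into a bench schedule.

What has to happen first? The neurites need a fibril network, and iodixanol inhibits its assembly. I need about 22% for the optics, while just 3% can leave warm, neutralized collagen liquid. Even the amount carried in with the ganglia could spoil the casting. The protein is not denatured, and would gel again after dialysis, so I only need to change the order. Covalent crosslinking would also give a solid, but I could not count on it being fibrillar.

I will therefore keep the ganglia in plain medium, embed them, and wait 30–60 minutes at 37°C for a firm gel. Only then will I add isotonic iodixanol medium, changing it two or three times and leaving the last change on for imaging. Diffusion time scales with thickness squared, so I should budget around four hours.

I do not know whether finished fibrils tolerate twelve hours of this. I will rehearse with untreated, soaked and premixed blanks, judging by tilting because index matching itself reduces cloudiness. After that I will check that neurons survive and extend.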